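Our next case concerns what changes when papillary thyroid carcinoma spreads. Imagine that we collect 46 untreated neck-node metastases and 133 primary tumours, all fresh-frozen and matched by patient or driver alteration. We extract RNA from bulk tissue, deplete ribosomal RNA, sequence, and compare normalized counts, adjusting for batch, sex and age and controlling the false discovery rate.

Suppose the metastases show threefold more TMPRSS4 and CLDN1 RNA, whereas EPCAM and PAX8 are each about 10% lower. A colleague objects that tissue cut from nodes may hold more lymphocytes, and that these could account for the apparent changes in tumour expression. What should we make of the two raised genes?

We first ask which way extra lymphocytes would push the measurements. TMPRSS4 and CLDN1 are chiefly epithelial genes, and lymphocytes express little of either. Adding lymphocyte RNA would therefore reduce their share of the reads, whereas we see an increase.

We can also gauge the size of any dilution. EPCAM and PAX8 mark thyroid epithelial cells, and both are only about 10% lower in the metastases. That fits a modest addition of non-epithelial RNA and suggests broadly similar epithelial content in the two groups. Measured against those markers, our two genes rise by roughly 3 divided by 0.9, or 3.3-fold.

Our colleague's objection would carry weight if the raised genes were immune transcripts such as PTPRC or CD79A, but lymphocytes cannot explain this pattern. We conclude that TMPRSS4 and CLDN1 are expressed about threefold more highly in the epithelial tumour tissue of the metastases, and that any lymphocyte dilution has slightly understated the rise.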